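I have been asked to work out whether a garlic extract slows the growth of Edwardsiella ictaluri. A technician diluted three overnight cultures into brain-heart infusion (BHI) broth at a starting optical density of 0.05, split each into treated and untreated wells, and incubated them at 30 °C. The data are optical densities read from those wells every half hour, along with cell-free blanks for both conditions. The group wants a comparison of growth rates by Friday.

This species with BHI makes me pause, because on the ordinary agar it can form patches instead of countable colonies. For plate counts, I would put bovine liver catalase at 100 U/mL in every plate and judge any selective agar against nonselective catalase agar. But these readings come straight from broth, where the organism grows well. No isolated cell had to form a colony, so I have no reason to add enzyme. I will subtract the matching blanks, fit the natural logarithm of optical density against time during exponential growth, and compare treated and untreated slopes, paired by culture.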